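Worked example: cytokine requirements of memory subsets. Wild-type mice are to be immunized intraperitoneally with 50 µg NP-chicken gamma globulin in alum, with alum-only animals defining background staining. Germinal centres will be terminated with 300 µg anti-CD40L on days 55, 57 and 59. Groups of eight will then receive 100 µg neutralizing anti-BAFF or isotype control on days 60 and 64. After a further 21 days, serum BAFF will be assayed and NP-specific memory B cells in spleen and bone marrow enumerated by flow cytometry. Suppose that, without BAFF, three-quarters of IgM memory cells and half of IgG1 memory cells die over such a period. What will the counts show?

The first thing to check is whether neutralization lasts. Your two doses should give roughly tens of micrograms of antibody per millilitre. With a half-life of about a week, several micrograms per millilitre should remain at harvest, against normal BAFF levels of several nanograms per millilitre. That leaves ample margin for continued production and reduced consumption as B cells disappear. Your serum assay should support this, provided it distinguishes free from antibody-bound BAFF.

Relocation could in principle mimic death, but blood normally holds only a few percent of a mouse's B cells. Hiding half or more of the splenic memory pool there would require an enormous rise, and BAFF blockade lowers circulating B cell numbers. Replenishment should also be small, because anti-CD40L has shut down the germinal centres.

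Naive B cells matter more for the arithmetic. Most will disappear, so memory cells could hold steady or rise as a percentage of B cells while their numbers fall. Naive NP-binding cells will also decline, so use memory markers and avoid subtracting untreated alum-only background counts directly from the depleted group.

Expect absolute NP-specific IgM memory counts at about a quarter of isotype control and IgG1 memory counts at about half, reflecting real loss. This should be clearest in spleen. Bone marrow should follow the same direction, with noisier estimates because there will be few events.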